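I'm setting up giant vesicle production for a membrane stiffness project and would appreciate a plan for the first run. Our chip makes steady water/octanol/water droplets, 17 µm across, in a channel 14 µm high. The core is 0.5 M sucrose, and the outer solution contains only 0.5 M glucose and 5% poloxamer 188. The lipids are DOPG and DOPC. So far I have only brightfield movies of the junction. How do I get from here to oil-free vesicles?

The customary approach keeps 5% poloxamer and takes detached octanol as proof of success, but burst droplets leave oil behind too. Without glycerol, that much surfactant can rupture vesicles as the oil separates. Some labs lose nearly everything and others routinely get intact vesicles, for unknown reasons, so test yours first.

Make a small batch with calcein inside and a fluorescent membrane label, and count the vesicles that hold their dye. If they survive well, keep your recipe.

If you see free oil, a bright background and few vesicles, **try 0.1% w/v poloxamer outside and 0.02% inside**.

Persistent oil caps mean that separation has stalled. For salt-free solutions like yours, these fixes come from one setup:

1. Slow the mean flow to about 1 mm/s and allow 30 seconds in the channel. Your droplets already have a suitable diameter, about 1.2 times the channel height.
2. Raise lipid concentration or negative charge, starting with 25 mg/mL of 2:1 DOPG:DOPC.
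3. If caps remain, centrifuge at 2,000 × g for one minute.

Recheck dye retention after each change.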